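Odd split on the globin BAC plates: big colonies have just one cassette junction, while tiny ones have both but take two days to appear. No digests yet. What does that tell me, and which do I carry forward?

Carry the tiny ones forward, provisionally. Both junctions are what a correct insertion should give, and two days is not alarming, particularly at 30 to 32 °C. A single-copy marker can give only modest resistance, and some cassettes, notably those with rpsL, slow growth.

The big colonies have most likely rearranged. Globin loci contain closely related genes and repeats, so one arm may have recombined at the wrong copy, or a deletion may have removed a junction. They could also carry leftover template plasmid, with the single band being a PCR artefact. A strong small-plasmid band in a miniprep would reveal that.

- Restreak four to six tiny colonies on chloramphenicol plus the cassette antibiotic, and give them the full two days. If you use kanamycin, 12.5 to 15 µg/ml is enough. Failure to regrow suggests they were background.
- Repeat both junction PCRs and test for the unmodified site, since small colonies can be mixed.
- Digest them beside the parent and one big clone, and compare with the predicted pattern. Good junctions can't exclude a deletion elsewhere.

Sequence and freeze those that pass, and be wary of any fast growers appearing on the restreaks. If wild type persists, retransform the DNA into DH10B. If all are rearranged, check the arms against the whole BAC and move them into unique sequence. If your cassette is rpsL-kanamycin and the tiny clones keep throwing off rearranged fast growers, the insertion may be poorly tolerated in that orientation. Test this by rebuilding with the cassette reversed and comparing digests after regrowth.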